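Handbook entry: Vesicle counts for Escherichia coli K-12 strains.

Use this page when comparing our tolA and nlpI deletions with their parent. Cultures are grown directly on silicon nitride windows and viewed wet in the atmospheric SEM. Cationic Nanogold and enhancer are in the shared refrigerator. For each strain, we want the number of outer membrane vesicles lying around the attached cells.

Work in the hood, washing with distilled water after each labeling, enhancement or staining treatment.

1. Preserve membranes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, for 30 minutes, then rinse.
2. Outline cells with 6 µM cationic Nanogold for 20 minutes and enhance for 10. **Do not count yet, because gold leaves vesicles faint even when cells look excellent.**
3. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Stain the lipid itself with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
4. Add filtered 1% thiocarbohydrazide for 20 minutes to anchor further osmium.
5. Load those anchors with 2% aqueous osmium tetroxide for 30 minutes.
6. Deepen contrast with 2% uranyl acetate overnight at 4 °C, then 0.4% lead citrate for 2 minutes.
7. Image at 30 kV under 10 mg/mL glucose, which scavenges radicals.
8. Check visibility with purified vesicles and precipitation with a medium-only dish, then record counts per cell and per 100 µm².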